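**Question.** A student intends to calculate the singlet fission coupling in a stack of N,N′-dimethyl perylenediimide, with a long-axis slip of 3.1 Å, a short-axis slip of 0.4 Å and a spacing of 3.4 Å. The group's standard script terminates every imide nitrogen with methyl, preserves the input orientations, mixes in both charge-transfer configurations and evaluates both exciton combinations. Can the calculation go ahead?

**Model answer.** Standard end groups raise the question of whether anything touching the partner molecule has been discarded. Losing such atoms can alter an interaction while leaving each molecule's energies almost intact. With these slips, replacing a longer chain by methyl can put a perylenediimide coupling out by as much as a factor of about two, probably because the lost portion lies over the other π core.

That error requires the real substituent to extend beyond the cap. Here the compound itself carries methyl groups, so the script removes nothing, and every contact in the stack's dimer survives in the model.

The student should run the script as it stands, with methyl groups and the stated geometry, and report the couplings for both the bright and dark combinations.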